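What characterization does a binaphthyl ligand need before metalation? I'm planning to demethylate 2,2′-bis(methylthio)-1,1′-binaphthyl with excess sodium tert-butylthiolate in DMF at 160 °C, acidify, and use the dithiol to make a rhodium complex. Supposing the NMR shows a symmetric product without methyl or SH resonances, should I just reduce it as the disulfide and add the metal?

Get a high-resolution mass spectrum of a small quenched sample before you reach for the reductant. Subtract the product's mass from your substrate's, comparing the same type of ion. A difference of 28.031 corresponds to the dithiol and 30.047 to the disulfide. A difference of 62.019 points to a fused thiophene with just one sulfur. Take an NMR spectrum of the purified compound as well, because fragmentation can also produce a lighter ion.

I raise that third possibility because 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl gives chiefly its dibenzothiophene after an hour under those conditions and an HCl quench. Whether biaryls without corannulene do the same is unsettled, so keep all three candidates for your binaphthyl. The spectrum you describe fits the thiophene as well as the disulfide, and reduction can't supply a missing sulfur.

If you do find closure, start by lowering the temperature or cutting the time, and remeasure, since that may not stop it. Weigh out the rhodium only for a batch in which you have confirmed both sulfur atoms.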